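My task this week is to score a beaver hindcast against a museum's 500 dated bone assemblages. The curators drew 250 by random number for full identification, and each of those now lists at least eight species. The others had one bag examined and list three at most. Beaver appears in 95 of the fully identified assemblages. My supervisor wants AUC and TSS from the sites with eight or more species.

Will this cutoff change the kinds of places I test? That happens when rich sites are concentrated where the model predicts suitable conditions. Removing poor sites then takes away easy true negatives, and specificity, TSS and AUC can sink even as the absences become more reliable.

Here a random draw decided which lists became long. The cutoff recovers exactly that draw, so retained and discarded sites should differ in predicted suitability only by chance. The single-bag lists are just more likely to have missed beaver. With 95 presences and 155 absences left, neither class is scarce, and I can filter as requested.

I'll set the threshold from modern records and assign each assemblage to the time slices its dates overlap. Sensitivity will be the fraction of presences predicted suitable, specificity the fraction of absences predicted unsuitable, and TSS their sum minus one. AUC will come from the continuous suitability values. I'll report those with the counts and prevalence, noting that full identification still cannot prove beavers were absent.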